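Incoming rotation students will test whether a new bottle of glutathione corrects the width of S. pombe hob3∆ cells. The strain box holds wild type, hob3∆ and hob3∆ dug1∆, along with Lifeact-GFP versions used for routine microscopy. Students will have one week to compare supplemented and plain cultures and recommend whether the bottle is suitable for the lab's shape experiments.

1. Take the untagged strains. Glutathione narrows untagged hob3∆ dug1∆ to roughly normal width, but its Lifeact-GFP counterpart shows no visible change, so a good bottle could appear useless. The reporter may mask the response, or the eye may miss it.

2. Include all three genotypes. Wild type defines normal width, and the double mutant shows the response. The single mutant retains the glutathione-degrading enzyme and does not narrow, even untagged.

3. Split each strain into liquid EMM2 with and without 1 mM glutathione. Untreated controls matter because losing dug1 corrects much of the defect without any supplement.

4. Grow for 16 hours at 30°C, in three biological replicates, so that culture-to-culture variation can be seen.

5. Stain with calcofluor and measure width at the septum. Score septum shape and staining intensity separately, so that neither is mistaken for a width change.

6. Subtract treated from untreated width within each strain to isolate the supplement's contribution.

Approve the bottle when untagged double mutants consistently narrow from their own untreated baseline to about wild-type width.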